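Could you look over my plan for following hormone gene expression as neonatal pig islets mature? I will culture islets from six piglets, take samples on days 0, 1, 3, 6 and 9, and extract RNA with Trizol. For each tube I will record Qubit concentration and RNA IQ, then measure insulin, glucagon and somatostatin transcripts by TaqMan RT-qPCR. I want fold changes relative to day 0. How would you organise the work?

Measure the RNA integrity number (RIN) of every sample before reverse transcription, and be ready to move your baseline to day 3. In Trizol extracts of these islets, IQ can look acceptable when electrophoresis shows severe degradation. The evidence on amplification is limited, but such samples come up late or cannot be quantified. A damaged baseline could therefore pass for low hormone expression and distort every fold change.

1. Treat days 0 and 1 as degraded until tested. Expect RIN around 2 to 3, with wide variation on day 1.

2. Run an aliquot of each extract on a Bioanalyzer, whatever its IQ. If you have none, try a TapeStation or inspect the 28S and 18S bands on a denaturing gel.

3. Reverse-transcribe equal amounts of RNA from samples spanning your best to your worst. Plot raw reference-gene Ct against RIN, and put your cut-off where Ct begins to climb as RIN falls.

4. Exclude samples below that cut-off. Check that the remaining days have similar integrity, since a difference in integrity confounds a difference in expression.

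5. If the early days fail as a whole, start later. Day 3, when acinar cells are barely visible, is workable, although it may not be the earliest usable day. Those contaminating cells contribute their own RNA, so even an intact day 0 extract would not represent islets alone.

6. If you must report degraded time points, try short amplicons and call the results exploratory. Do not count on a rescue, because the problem occurs even with TaqMan assays, whose products are usually short already.

Collect all five days if you have the tissue, but plan the main comparison around days 3, 6 and 9, and admit each sample on its electrophoresis result.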